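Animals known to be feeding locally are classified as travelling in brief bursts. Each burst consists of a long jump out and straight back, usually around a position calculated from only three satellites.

These bursts are almost certainly location errors. Three-satellite fixes rely on an assumed altitude and can be badly misplaced, and one bad position creates two long steps that the classifier reads as travel.

Remove the spikes from the raw tracks, then rerun the classification. Start by flagging fixes with turning angles above about 165 degrees where both incoming and outgoing speeds exceed the 99th percentile for well-located feeding tracks. Map a sample, since real excursions usually have several good fixes supporting them. Treat removed positions as missing so that step intervals stay correct.

If bursts remain, drop all three-satellite fixes and those with HDOP above about 5. Check the losses by habitat first, because poor fixes cluster under cover and blanket filtering can erase real feeding sites.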